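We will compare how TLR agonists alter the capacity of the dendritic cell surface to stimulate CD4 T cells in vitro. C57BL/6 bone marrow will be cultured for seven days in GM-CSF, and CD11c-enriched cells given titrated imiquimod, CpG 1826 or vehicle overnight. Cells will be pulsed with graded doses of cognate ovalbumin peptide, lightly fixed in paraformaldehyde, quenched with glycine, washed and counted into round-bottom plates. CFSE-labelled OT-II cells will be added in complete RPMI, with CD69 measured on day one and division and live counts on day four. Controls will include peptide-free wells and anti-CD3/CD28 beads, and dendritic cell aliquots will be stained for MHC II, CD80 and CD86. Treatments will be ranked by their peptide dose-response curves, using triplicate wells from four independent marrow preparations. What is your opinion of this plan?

By the time these dendritic cells meet a T cell, they will have matured overnight, loaded peptide and been fixed in that state. They can no longer secrete IL-12, rearrange their membranes or respond to CD40 ligand. That would be a serious loss if you were studying their total priming capacity, but you are asking about the surface. Fixation also stops the vehicle cells maturing during coculture, which could otherwise erase your comparison.

Paraformaldehyde can weaken costimulatory ligands and stops antigen processing. However, your peptide needs no processing and is loaded beforehand, and lightly fixed cells generally remain able to present it. The peptide titration should accommodate some lost sensitivity. Agonist-treated cells may display more peptide because they carry more MHC II, but that is part of the effect you want, and your staining will help interpret it.

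The OT-II cells could encounter residual fixative or agonist, although quenching and washing should leave little of either, and peptide-free wells would reveal antigen-independent activation. They will also lack the cysteine that live dendritic cells supply. Complete RPMI for mouse T cells normally covers this with 2-mercaptoethanol, and the beads will show whether the medium supports division. Reading CD69 early, then CFSE alongside live counts, helps separate weak triggering from later death.

GM-CSF cultures contain both macrophage-like and dendritic cells even after CD11c enrichment, and they may respond less strongly to imiquimod than to CpG. The ranking will therefore describe this preparation, with the agonist titration and CD86 staining showing how far each treatment matured it. Unequal losses during treatment or washing are unlikely to distort cell input, since you count after both.

I would go ahead as planned. I am fairly confident that the risk of a misleading ranking is low, because the cells are preserved in the state you want to compare and the functions lost on fixation lie largely outside your question.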